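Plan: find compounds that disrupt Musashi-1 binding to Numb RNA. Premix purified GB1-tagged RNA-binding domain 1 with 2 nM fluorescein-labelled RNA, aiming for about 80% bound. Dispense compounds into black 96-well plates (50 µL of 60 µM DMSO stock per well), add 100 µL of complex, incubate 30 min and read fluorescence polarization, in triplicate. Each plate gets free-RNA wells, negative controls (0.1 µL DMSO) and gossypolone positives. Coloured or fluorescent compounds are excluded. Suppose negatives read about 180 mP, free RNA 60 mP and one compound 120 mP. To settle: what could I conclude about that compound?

The drop from 180 to 120 mP covers half the assay window. If fluorescence intensity is unchanged, it would ordinarily suggest that bound RNA had fallen from about 80% to about 40% at 20 µM compound. That reading requires compound and control wells to differ only in the compound.

Here they differ greatly in solvent. Adding 100 µL of complex to 50 µL of DMSO stock gives 33% DMSO, whereas the negatives contain about 0.1% or less. A third DMSO by volume can destabilize a small RNA-binding domain and weaken the base stacking against aromatic residues that holds the RNA. It also changes viscosity and fluorescein emission, so neither the 60 nor the 180 mP reference applies. Binding assays typically tolerate a few percent DMSO, and at 33% the solvent could readily account for the whole drop.

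Dilution is a smaller concern. Unless the negatives are topped up, their protein is 1.5 times as concentrated as in the compound wells. For simple binding, that alone would lower occupancy from 80% to about 73%, costing roughly 10 mP. It adds to the bias but cannot explain 60 mP.

The 120 mP reading therefore does not show that this compound disrupts binding, and triplicates would simply reproduce the mismatch. If most other compound wells read similarly, solvent is the likely cause, and if they read much higher, this compound merits priority for retesting. The assay should be repeated with concentrated stocks, such as 0.3 µL of 10 mM in 150 µL, giving 20 µM compound and 0.2% DMSO. Negatives, free RNA and gossypolone wells all need that same solvent content and volume. A dose-dependent fall under those conditions would support disruption.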